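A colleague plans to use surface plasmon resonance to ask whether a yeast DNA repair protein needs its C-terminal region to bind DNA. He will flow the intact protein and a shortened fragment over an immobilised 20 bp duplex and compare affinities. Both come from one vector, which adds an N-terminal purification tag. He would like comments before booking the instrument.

A sensorgram arises from the whole construct, tag included, meeting one particular DNA. In one DNA-binding enzyme, a shared N-terminal tag weakens only the truncation, inflating the lost domain's importance on short DNA. Untagged, that truncation lags only on longer duplexes. The yeast protein may differ, but this design cannot tell.

Any cellular follow-up should try the tag at each end. For the booking, he should prepare both proteins identically, untagged and free of nucleic acid, immobilise 20, 40 and 60 bp duplexes, and report Kd(fragment)/Kd(intact) for each.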